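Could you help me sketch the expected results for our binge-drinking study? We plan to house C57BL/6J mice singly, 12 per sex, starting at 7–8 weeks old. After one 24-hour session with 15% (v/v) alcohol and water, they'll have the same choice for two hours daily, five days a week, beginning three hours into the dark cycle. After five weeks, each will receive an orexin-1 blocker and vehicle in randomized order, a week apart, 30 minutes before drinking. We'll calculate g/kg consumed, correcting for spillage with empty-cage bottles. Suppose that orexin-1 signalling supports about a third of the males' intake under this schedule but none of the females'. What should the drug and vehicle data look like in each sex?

Each mouse serves as its own comparison, so the useful question is what differs between its two test sessions besides orexin-1 blockade. Injection, time of day and access to water are matched, intake should be fairly stable after five weeks, and a week is ample washout for the usual blockers.

Having water available could keep blood alcohol below the binge threshold of 80 mg/dL. That is plausible for some mice, since choice procedures tend to give lower levels than alcohol-only access. To obscure your drug effect, though, intake would have to be close to the measurement floor, and C57BL/6J mice drink readily at this point in the dark cycle. Blood sampled after a separate session would settle whether the word binge is justified, without changing the expected comparison.

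Spillage also may not cancel perfectly, because empty cages have no mice to jostle the bottles. A 25 g male drinking 2.4 g/kg takes about 0.5 mL, so a one-third reduction is about 0.17 mL. An uncorrected loss of, say, 0.03 mL in both sessions would leave that difference intact and only shrink 33% to about 31%. It would not create or erase the sex difference.

You should therefore see a drop in males and no change in females. As rough illustrative values, males might drink 2.4 g/kg in two hours after vehicle and 1.6 g/kg after the blocker, with most paired lines sloping downward. Females will probably drink somewhat more per kilogram, perhaps 3 g/kg under both treatments, with individual changes scattered around zero. This assumes an effective, selective, non-sedating dose, under which water intake should hold steady or rise slightly in males. Plot the paired values by sex and test the sex-by-treatment interaction, since that is the direct test of your prediction.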